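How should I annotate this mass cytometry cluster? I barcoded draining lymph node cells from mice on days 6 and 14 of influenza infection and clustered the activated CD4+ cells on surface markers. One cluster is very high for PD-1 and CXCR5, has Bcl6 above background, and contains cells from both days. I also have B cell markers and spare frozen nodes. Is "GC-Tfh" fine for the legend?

Split it by day first. That surface phenotype appears before germinal centers (GCs), when Bcl6 merely matches intermediate PD-1+ CXCR5+ cells. Expect much more Bcl6 once GCs mature. Using mean Bcl6 counts, compute (cluster − naive) / (intermediate − naive) for each day, and show the raw means. Write "GC-Tfh" only where this clearly exceeds 1 and both GC B cells and GL7+ IgD-negative areas are present. Probably only day 14 will qualify. Not every lab sees this pattern, so verify it in each mouse.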